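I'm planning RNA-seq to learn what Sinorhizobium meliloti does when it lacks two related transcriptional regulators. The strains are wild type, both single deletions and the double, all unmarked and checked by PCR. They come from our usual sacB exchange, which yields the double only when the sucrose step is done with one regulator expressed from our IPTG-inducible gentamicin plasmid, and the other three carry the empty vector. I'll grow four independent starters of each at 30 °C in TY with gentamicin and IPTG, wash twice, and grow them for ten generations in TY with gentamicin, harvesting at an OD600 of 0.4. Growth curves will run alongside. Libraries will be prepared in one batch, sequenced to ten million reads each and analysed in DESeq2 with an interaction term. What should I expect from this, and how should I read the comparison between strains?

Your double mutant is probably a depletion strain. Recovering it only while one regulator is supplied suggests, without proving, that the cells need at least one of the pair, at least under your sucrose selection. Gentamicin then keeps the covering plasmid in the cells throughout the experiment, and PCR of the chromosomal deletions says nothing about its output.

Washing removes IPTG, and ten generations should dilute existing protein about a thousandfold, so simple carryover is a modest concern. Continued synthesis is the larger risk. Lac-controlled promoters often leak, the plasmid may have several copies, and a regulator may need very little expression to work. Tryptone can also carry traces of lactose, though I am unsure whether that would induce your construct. All of that uncertainty comes from keeping the plasmid, so has anyone shown that the finished strain needs it? You know only that it was needed to recover the mutant on sucrose. Biased recombination or a modest disadvantage during that step could hide a viable double, and a direct test is cheap beside sixteen libraries.

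Passage several cultures in TY without gentamicin or IPTG for several days, with an empty-vector strain alongside. Plate at each passage and patch for gentamicin-sensitive colonies. Confirm the earliest ones by PCR, including primers inside the supplied gene, and sequence their genomes against the parent and plasmid-bearing strain to look for suppressors.

If healthy, unsuppressed clones emerge, run the RNA-seq on them beside plasmid-free wild type and singles in plain TY. The interaction term then describes how losing both regulators departs from the two single effects. If only the control loses its plasmid, or cured cells are very sick or rely on suppressors, use your washout and describe those cells as depleted.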